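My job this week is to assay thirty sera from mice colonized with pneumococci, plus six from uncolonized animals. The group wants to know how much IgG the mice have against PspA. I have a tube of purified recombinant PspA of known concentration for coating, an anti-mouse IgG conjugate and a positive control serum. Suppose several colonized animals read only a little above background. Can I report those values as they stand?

Low readings from colonized mice make me think about how the coating was grown. In a whole-cell-lysate ELISA, such sera generally bind mid-log broth lysate weakly and bind biofilm lysate better, given a strain that forms good biofilms. Equal total protein doesn't guarantee equal amounts of each antigen. If I were coating with lysate, I would run both kinds before believing a low number.

But my wells will contain one purified protein, at a concentration I set, and the question concerns that protein alone. There is no mixture whose composition could shift with pneumococcal growth conditions. A biofilm lysate plate would measure binding to many other antigens and would not tell me how much of it was against PspA.

So I'll follow the ordinary procedure: coat with PspA, block, add serial dilutions of serum and detect bound IgG, with blanks, uncolonized sera and the positive control on each plate. Provided the controls behave, low readings go into the report as low IgG binding to this PspA. I'll coat the plates tonight.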